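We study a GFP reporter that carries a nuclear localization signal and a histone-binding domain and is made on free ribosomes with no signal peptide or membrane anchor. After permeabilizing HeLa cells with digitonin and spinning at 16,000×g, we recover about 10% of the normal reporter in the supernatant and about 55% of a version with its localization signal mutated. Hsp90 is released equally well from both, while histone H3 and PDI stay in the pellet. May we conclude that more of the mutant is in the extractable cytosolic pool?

Data like these arise because low concentrations of digitonin open the cholesterol-rich plasma membrane, letting soluble proteins escape while nuclei and bulk ER sediment. Small transport vesicles also remain in the supernatant. For a protein that enters the ER, their cargo can masquerade as cytosolic even when PDI stays in the pellet, and one must clear the extract at 100,000×g and test protease accessibility.

Your reporter is made on free ribosomes and has no signal peptide or membrane anchor. It does not enter the secretory pathway, so it will not be luminal cargo in those vesicles. The ordinary reading holds, and you can use your existing fractions.

Correct each lane for cell equivalents and calculate supernatant / (supernatant + pellet) for both constructs across independent cultures. Present Hsp90 to show comparable extraction and histone H3 to show that chromatin stayed behind. Keep extraction times identical, since unbound protein can leave nuclei during handling. You can then conclude that the mutation increases the digitonin-extractable share of the reporter.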